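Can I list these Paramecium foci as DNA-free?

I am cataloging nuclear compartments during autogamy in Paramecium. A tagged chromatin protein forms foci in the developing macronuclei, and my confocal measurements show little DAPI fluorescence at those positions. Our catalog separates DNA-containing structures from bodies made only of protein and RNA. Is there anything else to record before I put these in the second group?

Test them with an anti-DNA antibody first. Tetrahymena heterochromatin bodies look depleted by DAPI, yet stain heavily with such antibodies and are probably packed with DNA. That may or may not extend to your foci. With no known mechanism, swapping dyes could simply reproduce the bias.

Choose an antibody recognizing double-stranded DNA without sequence preference, outline foci using your tag, and compare their background-corrected signal with the nucleoplasm. Strong staining that DNase removes and RNase spares would contradict "DNA-free." Back it up with fluorescence in situ hybridization against a germline-limited repeat.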